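A hasty reader would count every tag in a library of RNA 5′ ends as a real transcript. Yet some tags contain the primer used to copy the RNA, possibly because the copying enzyme also treats that primer as a template. More generally, a step trusted to do one job can make extra molecular forms.

**Exercise**

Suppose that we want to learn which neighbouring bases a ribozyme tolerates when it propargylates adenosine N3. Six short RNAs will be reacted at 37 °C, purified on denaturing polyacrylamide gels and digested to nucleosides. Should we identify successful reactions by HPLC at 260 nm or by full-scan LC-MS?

**Solution**

A reactive product is processed before it is identified, so what reaches the detector may be something that the processing made. Gel purification corresponds to the copying step, and the alkylated base to the susceptible primer. The chemistry differs, though, and here essentially all the product changes. It reads +38 Da when crude and +28 Da afterwards, probably by opening to a formamide (+56 Da) that then loses its formyl group.

The resulting aminoimidazole is still clickable, but appears to absorb weakly at 260 nm and can co-elute with guanosine, so good substrates could look like failures. Choose LC-MS in positive mode. Extract m/z 296.13 for this product, and also check 306.12 and 324.13 for the intact adduct and formamide, expecting neither.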